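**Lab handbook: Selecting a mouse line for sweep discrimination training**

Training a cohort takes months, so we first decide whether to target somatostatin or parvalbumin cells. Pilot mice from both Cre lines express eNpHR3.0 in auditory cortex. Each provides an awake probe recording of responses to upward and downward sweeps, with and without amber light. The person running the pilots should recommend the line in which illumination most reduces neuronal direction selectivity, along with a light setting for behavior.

1. **Record before illuminating.** Save spontaneous activity and reference sound responses, because later checks depend on them. Firing should be sustained. Sparse bursts may indicate bleeding, drilling heat, or repeated insertions.

2. **Approach the setting from below.** Deliver brief, initially dim pulses in silence, and keep the first intensity that clearly increases firing. At 595 nm, 1–3 mW/mm² at the surface may be enough. Do not survey higher powers. Excessive suppression can erase sound responses and make cortex irreversibly bursty, compromising even interleaved controls. The resulting null could make us reject the right line, so this step deserves the most care.

3. **Match the lines by firing increase.** Use 100 × (on − off)/off on spontaneous population rates, aiming for similar values within 25–100%. Equal brightness does not mean equal suppression.

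4. **Interleave light and dark trials.** Illuminate from 500 ms before sound onset until 300 ms after offset. Cover roughly 5–40 octaves/s, since cortex appears to contribute less at extreme rates.

5. **Calculate selectivity in each condition.** Subtract that condition's baseline over the 200 ms before sound, because light raises background firing. Set negatives to zero, then compute |U − D|/(U + D) from upward and downward responses.

6. **Confirm that the original state survived.** Repeat step 1 after calibration and at the end, comparing light-off rates, burstiness, and evoked responses. This is our local test of an uncertain risk. The lasting change is unquantified, its masking effect is inferred, and bright light gives mixed results across labs.

7. **Recommend from stable sessions only.** Repeat pilots in unexposed mice if the state shifted or strong light preceded any baseline. Expect a partial loss of selectivity with somatostatin suppression and little or none with matched parvalbumin suppression, although a null under partial suppression does not exclude involvement. Specify individual titration for the behavioral cohort, since one power will not suit every mouse.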